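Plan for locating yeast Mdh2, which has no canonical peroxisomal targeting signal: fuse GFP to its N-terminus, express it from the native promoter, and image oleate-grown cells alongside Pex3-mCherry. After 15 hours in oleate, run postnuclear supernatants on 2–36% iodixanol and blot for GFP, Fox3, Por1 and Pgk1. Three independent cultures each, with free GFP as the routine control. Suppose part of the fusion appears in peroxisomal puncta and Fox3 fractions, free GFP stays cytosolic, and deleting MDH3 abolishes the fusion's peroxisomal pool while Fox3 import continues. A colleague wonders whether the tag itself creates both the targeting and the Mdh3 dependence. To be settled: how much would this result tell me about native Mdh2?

The result would be good evidence that part of native Mdh2 goes to peroxisomes in oleate and needs Mdh3 to get there, most likely by riding on it as a partner.

For the tag to create both findings, GFP would have to supply a targeting signal that works only when Mdh3 is present. Free GFP stays cytosolic, and an accidental signal formed at the fusion junction should engage Pex5 or Pex7 with or without Mdh3. GFP's weak tendency to dimerise offers no route either, since Mdh3 is untagged. By contrast, Mdh2 and Mdh3 are related, oligomer-forming enzymes, Mdh3 carries a PTS1, and peroxisomes import folded complexes. Continued Fox3 import shows that the deletion leaves peroxisomes present and able to import protein.

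An N-terminal tag does mask the proline degron of Mdh2, but that mainly governs destruction when glucose returns. In oleate, with the native promoter, gross overaccumulation is unlikely. Imaging and gradients agreeing across three cultures would support a dual cytosolic and peroxisomal location, so the plan can go ahead as written.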